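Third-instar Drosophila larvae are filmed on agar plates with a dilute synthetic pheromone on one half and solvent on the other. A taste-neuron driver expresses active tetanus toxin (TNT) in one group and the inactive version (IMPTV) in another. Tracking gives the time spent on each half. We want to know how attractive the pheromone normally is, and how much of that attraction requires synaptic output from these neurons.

First add larvae expressing neither toxin, carrying UAS-TNT and the driver's empty landing site, and run all three groups together in matched backgrounds. The reason follows from what each score contains.

Score each plate as (pheromone time − solvent time)/total time. Let B be the non-expressing mean. Expressing IMPTV may cost some attraction, c, even without synaptobrevin cleavage, so its mean is I = B − c. Assuming comparable expression, active toxin carries that cost plus a loss from synaptic block, s, giving T = B − c − s.

The original groups therefore yield s = I − T, but cannot reveal B. Calling I normal silently assumes c = 0. Whenever both losses are positive, I is intermediate and understates normal attraction.

Measuring B supplies the rest: c = B − I, and the total deficit is B − T. Estimate all three differences with Tukey confidence intervals, using plates as replicates. Report B as normal and attribute only I − T to silencing.

The cause of c is unproven, and it can be negligible or substantial, so measure it for each driver, stimulus and dose.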